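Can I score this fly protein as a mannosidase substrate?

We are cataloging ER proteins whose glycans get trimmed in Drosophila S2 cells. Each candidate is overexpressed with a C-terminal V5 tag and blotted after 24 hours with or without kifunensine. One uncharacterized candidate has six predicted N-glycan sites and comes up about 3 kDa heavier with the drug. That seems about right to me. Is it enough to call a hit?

It is not enough yet, because the polypeptide itself may differ between your lanes. Three extra mannoses on each of six glycans weigh about 2.9 kDa, and so does an uncleaved signal sequence of around 26 residues.

Mammalian EDEM1 illustrates the problem. Extended kifunensine treatment can slow its migration in a way that outlasts N-glycan removal. Its already sluggish signal cleavage may be delayed further, although another modification is possible. The evidence covers just that overexpressed protein at high doses and may not carry over to flies.

To find out, denature your two lysates and treat half of each with PNGase F. Blot everything together, placing the digested halves next to each other. Make sure deglycosylation is complete, bearing in mind that insect glycans with core α1,3-fucose are resistant.

Score a hit if the difference vanishes. If it only narrows, credit the glycans with roughly the amount lost. If it is unchanged, this shift gives no evidence of trimming. For any leftover difference, treat signal retention as a hypothesis and examine the N-terminus by mass spectrometry.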